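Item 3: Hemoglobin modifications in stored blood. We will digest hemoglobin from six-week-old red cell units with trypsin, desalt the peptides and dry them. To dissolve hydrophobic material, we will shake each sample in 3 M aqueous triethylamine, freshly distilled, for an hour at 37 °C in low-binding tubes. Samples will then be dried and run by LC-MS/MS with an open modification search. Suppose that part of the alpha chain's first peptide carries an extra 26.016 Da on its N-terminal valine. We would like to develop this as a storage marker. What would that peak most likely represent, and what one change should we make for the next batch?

An extra 26.016 Da fits C2H2, which is what acetaldehyde leaves when it condenses with an amine and loses water. On an N-terminal valine, the imine can close onto the neighboring amide nitrogen to form an imidazolidinone, stable enough to survive LC-MS. Hemoglobin does form such adducts, so a biological origin is tempting. But the mass tells me nothing about when the reaction happened.

Reading a modification as a record of storage works only if the preparation cannot make it too. Trypsin and ordinary desalting give me little reason for concern. Carbamylation and formylation would add about 43 and 28 Da, so neither fits. Low-binding tubes are also an unlikely source of this particular chemistry.

Triethylamine is harder to dismiss. Oxidation at an ethyl group gives an iminium ion that hydrolyzes to diethylamine and acetaldehyde. At 3 M, conversion of just ten parts per million would supply 30 µM aldehyde, enough to rival the peptide concentration. The high pH leaves N-termini unprotonated, and drying favors condensation. Fresh distillation removes old impurities, but it cannot stop new ones forming during an hour of warm shaking in air.

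Could donor alcohol or storage chemistry still contribute? Possibly, and this valine is exposed in the intact protein. However, it is equally exposed during the triethylamine step, and six-week units alone show no dependence on age. The same shift on N-termini created by trypsin would point firmly to the preparation, although its absence would not clear the reagent, since cyclization depends on sequence. Nothing here requires a strong base to dissolve the peptides, so I can remove the suspected source cheaply.

The peak is most likely an acetaldehyde adduct, probably an imidazolidinone, formed during the triethylamine treatment. I am fairly confident, though the source is unproven, and I would not develop it as a storage marker on this evidence. For the next batch, replace the triethylamine step with dissolution in aqueous acetonitrile containing 0.1% formic acid.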